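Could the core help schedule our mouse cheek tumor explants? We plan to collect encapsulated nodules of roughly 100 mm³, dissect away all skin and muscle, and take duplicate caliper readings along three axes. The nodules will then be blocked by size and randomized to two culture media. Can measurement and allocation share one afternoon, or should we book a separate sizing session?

Sizing a whole object and calling it one tissue does make us pause. Totals run high when they include something unwanted, as when a rehydration score counts water lost in stool as water retained.

That requires a second contributor. In a living mouse, calipers grip cheek muscle along with tumor, so a reading near 100 mm³ can mean almost no tumor and is unfit for allocation. Your dissection removes that tissue before the jaws touch anything. You will also measure thickness directly.

One afternoon is enough. Average the duplicates, calculate the usual ellipsoid volume as length × width × thickness × π/6, rank the nodules, and randomize each neighboring pair between the media. We'll book you a bench and calipers.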